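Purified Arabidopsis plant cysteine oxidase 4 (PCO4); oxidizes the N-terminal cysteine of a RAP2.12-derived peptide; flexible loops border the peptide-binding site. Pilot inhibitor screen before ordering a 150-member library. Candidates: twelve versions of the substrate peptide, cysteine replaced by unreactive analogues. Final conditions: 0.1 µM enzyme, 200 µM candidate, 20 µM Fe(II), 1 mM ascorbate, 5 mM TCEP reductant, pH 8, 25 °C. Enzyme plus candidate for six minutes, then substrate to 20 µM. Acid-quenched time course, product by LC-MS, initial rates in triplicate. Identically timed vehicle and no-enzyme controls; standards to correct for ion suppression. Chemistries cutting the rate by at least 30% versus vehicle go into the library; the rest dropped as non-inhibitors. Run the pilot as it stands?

For this pilot to discard chemistries safely, product must be measured accurately, useful binding must be detectable, and candidate and vehicle reactions must contain equal amounts of working enzyme when substrate arrives.

The measurement is well covered by quenched time courses, suppression standards and no-enzyme controls, while TCEP keeps the substrate thiol reduced. Sensitivity is also reasonable. Replacing cysteine may weaken binding to the iron, but with substrate at or below its Km, a competitive candidate would pass with a Ki of roughly 230 to 470 µM or better. A lower Km would tighten that limit, though the tenfold excess should still reveal anything binding about as well as substrate. Iron chelation might produce false hits, but those would remain available for follow-up, whereas rejected chemistries are lost.

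Equal working enzyme is less secure, because identical timing ensures it only if activity decays equally in both tubes. PCO4 spends six minutes without substrate in a mixture of iron, ascorbate and oxygen, which can generate reactive oxygen species and damage a metal site. TCEP would not reverse most such damage, and no stability measurement is given. A substrate mimic that occupies the site and orders its flexible loops could protect the enzyme, so the very binding being sought could preserve activity relative to vehicle.

The effect could be large enough to matter. Suppose the vehicle retains 40% of its activity, while a candidate occupying half the sites halves the decay rate, leaving about 63%. With half of that inhibited, the measured rate is about 32 against the vehicle's 40. A true 50% inhibitor then appears to inhibit by only about 20% and is dropped. These figures are illustrative, but neither triplicates nor the listed controls would expose such masking.

The pilot should therefore run with one addition: test the candidates and vehicle without preincubation as well, starting those reactions by adding enzyme last. The two vehicle rates will show whether activity is lost during the wait, while the six-minute arm still allows for slow binding. A chemistry should be dropped only if it misses the 30% cutoff in both arms.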